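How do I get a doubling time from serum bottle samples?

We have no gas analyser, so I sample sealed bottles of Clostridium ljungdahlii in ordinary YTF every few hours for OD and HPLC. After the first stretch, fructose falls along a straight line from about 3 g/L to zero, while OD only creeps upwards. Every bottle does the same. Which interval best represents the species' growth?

Straight-line sugar consumption arises when cells keep fermenting but have largely stopped multiplying. The slope between samples is your metabolic rate, and it should steepen until the fructose runs out. Fitting your slow stretch would mostly describe a limitation, however reproducible it is.

Suspect iron before falling pH, because ordinary YTF contains too little for C. ljungdahlii. Correcting that can roughly halve the run and raise final OD by more than half.

Inoculate bottles from a single preculture with 0, 5, 10 and 20 µM added iron(II). The highest dose is 8 mg/L ammonium iron(II) sulfate hexahydrate. Include iron(II) chloride at matching iron concentration to rule out ammonium and sulfate. Also run a fructose-free bottle, avoiding carryover, since early growth may come from the complex ingredients.

Sample as before, and take your doubling time from exponential growth on fructose in bottles where consumption accelerates to exhaustion. The 20 µM figure is only a starting point for sealed bottles, where cells may refix more CO₂. If neither iron nor other nutrients help, examine pH and product inhibition.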